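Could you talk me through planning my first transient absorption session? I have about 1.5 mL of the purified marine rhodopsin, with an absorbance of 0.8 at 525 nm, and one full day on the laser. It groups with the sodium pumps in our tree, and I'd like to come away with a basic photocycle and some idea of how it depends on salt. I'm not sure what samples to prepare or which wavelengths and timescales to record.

I'd compare salts first, then titrate sodium. Beforehand, exchange the protein into sodium-free buffer, such as 20 mM Tris-HCl at pH 8 with your usual detergent (typically 0.05% DDM). Dilute to an absorbance of about 0.5, giving roughly 2 mL after losses. Make three 500 µL samples with 100 mM NaCl, KCl or N-methyl-D-glucamine (NMG) chloride, matching pH and residual sodium. Keep the rest as a no-salt control and spare. NMG is your inert baseline, since potassium may be weakly pumped. Spin them, and check that this volume covers both beams in your microcuvette.

Assuming nanosecond flash photolysis, excite at 532 nm with about 1 to 2 mJ/cm². Probe at 410 nm for M, 525 nm for the bleach (500 nm if scatter intrudes) and 600 nm for K and O. Record from 1 µs to 1 s, extending until the bleach recovers. Average 20 to 50 flashes, spaced at least five times the slowest time constant, which may be seconds without sodium.

Spend the morning on those samples. A sodium pump should show faster M decay and more O in NaCl, though missing O elsewhere doesn't demonstrate proton pumping. Potassium can give a small O signal in the sodium pump KR2, but this may not hold everywhere, so check whether yours shows more in KCl than NMG. After lunch, titrate the NMG sample to 1, 3, 10, 30 and 100 mM sodium from concentrated stocks, then plot M decay rate against concentration.

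An array detector is better for spotting unexpected intermediates. Without one, use spare time to scan 380 to 660 nm in 20 nm steps. Finish by repeating your first trace to check for damage.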